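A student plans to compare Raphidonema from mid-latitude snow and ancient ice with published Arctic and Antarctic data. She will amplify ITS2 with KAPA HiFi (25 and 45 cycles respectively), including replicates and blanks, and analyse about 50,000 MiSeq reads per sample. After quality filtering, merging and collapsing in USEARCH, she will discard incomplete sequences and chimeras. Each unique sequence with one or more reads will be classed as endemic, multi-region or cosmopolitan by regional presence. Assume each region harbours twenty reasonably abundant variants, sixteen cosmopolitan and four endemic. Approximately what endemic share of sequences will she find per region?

The true endemic share is four in twenty, or 20%, but recovering it requires each unique sequence to be a real variant. At a rough residual error rate of 0.1% per base over 300 bases, about a quarter of reads contain an error. Fifty thousand reads therefore yield thousands of false sequences beside twenty real ones. High-fidelity polymerase does not prevent sequencing errors, and blanks and chimera removal do not catch them.

These errors do not cancel between regions. Some single-base errors from cosmopolitan parents will recur and appear shared, but most multiple errors, and errors from endemic parents, will appear local. Ancient DNA damage and 45 cycles add further differences, while published data may be shallower or already cleaned of the matching errors.

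She will probably find a large endemic majority instead of 20%: roughly 90% or more against sparse or denoised reference data, and perhaps 50–80% if all regions have comparably deep, uncorrected reads. Either figure would mainly measure error and processing, although most reads would still belong to cosmopolitan variants. She should process all raw datasets alike with DADA2 or UNOISE and require detection in independent PCRs before assigning ranges.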